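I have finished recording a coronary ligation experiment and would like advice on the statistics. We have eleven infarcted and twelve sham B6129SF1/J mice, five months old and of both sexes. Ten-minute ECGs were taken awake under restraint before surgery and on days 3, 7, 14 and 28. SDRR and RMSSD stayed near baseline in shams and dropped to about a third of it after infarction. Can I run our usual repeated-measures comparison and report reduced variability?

Yes, run your usual comparison and read the decline at face value. Trouble with this assay arises in restrained C57BL/6 mice, whose variability starts so low that infarction can hardly reduce it. Yours are C57BL/6 × 129 F1 hybrids, which tend to start three to four times higher, and they evidently had room to fall. Nothing calls for different animals.

1. Check beat detection and exclude artefacts and ectopic beats, blind to group.
2. For each readout, fit a mixed model with group, day, their interaction and sex, plus a random intercept for mouse. Log-transform if the residuals are skewed.
3. Report infarct-versus-sham differences with confidence intervals, adjusting for the four postoperative comparisons.
4. State the background, restraint procedure and deaths. Losing around half of infarcted hybrids would be unsurprising.

Your decline fits the roughly 60–80% expected in these animals. Findings vary between laboratories, however, so check each mouse's trajectory and let your own sham comparison support the claim.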